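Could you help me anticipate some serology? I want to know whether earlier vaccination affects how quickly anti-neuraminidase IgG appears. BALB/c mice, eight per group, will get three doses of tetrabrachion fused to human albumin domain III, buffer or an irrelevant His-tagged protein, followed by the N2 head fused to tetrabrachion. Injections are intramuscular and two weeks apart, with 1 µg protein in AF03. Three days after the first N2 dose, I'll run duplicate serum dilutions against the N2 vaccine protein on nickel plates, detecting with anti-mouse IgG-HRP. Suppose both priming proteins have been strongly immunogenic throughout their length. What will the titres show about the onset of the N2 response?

The comparison assumes that the groups differ on the plate only in their antibodies to the N2 head. However, the coating antigen is the whole vaccine protein, including tetrabrachion, against which one group has already received three adjuvanted doses. Since that priming was strongly immunogenic throughout the protein, these mice will have abundant anti-tetrabrachion IgG before any N2 is injected. The anti-mouse conjugate cannot distinguish it from anti-neuraminidase IgG.

Subtracting the controls would not cancel this signal. Buffer-primed mice have no such antibodies, and the irrelevant protein controls only for adjuvant exposure and shared tag sequences. It may give some anti-tag signal, limited by the tag's binding to nickel, but it supplies no equivalent of the anti-tetrabrachion response. Subtracting a pre-dose titre would also be unreliable, because existing antibody can still be rising, be consumed by injected antigen or begin to be boosted.

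The true signal is likely to be tiny by comparison. All groups are naive to the N2 head, and primary IgG generally becomes detectable at roughly five to seven days. Tetrabrachion-specific helper T cells could accelerate that response, but naive N2-specific B cells must still expand, switch class and secrete. At day three, little or no anti-N2 IgG is expected, whereas anti-tetrabrachion titres could plausibly be in the thousands or higher.

The tetrabrachion-primed group should therefore show high titres, the buffer group background, and the irrelevant-protein group background or a smaller anti-tag signal. This will resemble an earlier N2 response but will reveal essentially nothing about its onset. To measure onset, plates should carry the same N2 with an unrelated tetramerization domain and no shared tag or linker, or purified virus bearing matching N2. Sera should be collected just before the N2 dose and around days 3, 5, 7, 10 and 14, with the pre-dose sera confirming that the replacement antigen detects no existing antibody.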